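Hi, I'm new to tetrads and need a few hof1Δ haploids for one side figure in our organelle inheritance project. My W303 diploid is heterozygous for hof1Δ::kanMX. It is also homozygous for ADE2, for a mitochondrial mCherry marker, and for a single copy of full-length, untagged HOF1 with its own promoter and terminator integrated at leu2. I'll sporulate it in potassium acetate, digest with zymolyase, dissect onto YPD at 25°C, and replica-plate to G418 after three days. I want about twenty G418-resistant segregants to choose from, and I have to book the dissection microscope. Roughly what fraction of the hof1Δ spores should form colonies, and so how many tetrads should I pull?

The number to book depends on what each spore inherits. Loss of Hof1 impairs cytokinesis, with severity depending on temperature and background, so a true null might justify extra dissection. Your diploid, however, carries HOF1 at leu2 on both homologues. Every spore receives one of those copies, however the deletion segregates, and linkage between the loci is irrelevant.

That copy is full length, untagged and under its own promoter and terminator, so there is little reason to expect poor complementation during germination or the first divisions. Nor must the spores survive on protein left over from the diploid, since they can make their own. This also defines what you will recover, because G418 resistance marks loss of the native locus in cells that still produce Hof1.

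The handling adds only ordinary losses. Acetate sporulation, zymolyase digestion and YPD at 25°C are all suitable for W303, and a mitochondrial mCherry marker shared by all four spores should not select against the deletion. ADE2 simply removes the red pigment. Spores germinate without drug, so kanMX is well expressed before they meet G418, and three days should give colonies large enough to replicate. A beginner will drop or damage a few spores, but without regard to genotype.

Each tetrad contains two resistant spores. At 90% viability, twelve tetrads yield about 22, which leaves little margin. Fifteen yield about 27, and still give 21 if handling lowers recovery to 70%.

Expect about 90% of the hof1Δ spores to form colonies, the same as their sisters, and book time for fifteen tetrads with your protocol unchanged. I am confident that will give you about twenty or more. They will all be hof1Δ complemented by HOF1 at leu2, so they will not show a null phenotype.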